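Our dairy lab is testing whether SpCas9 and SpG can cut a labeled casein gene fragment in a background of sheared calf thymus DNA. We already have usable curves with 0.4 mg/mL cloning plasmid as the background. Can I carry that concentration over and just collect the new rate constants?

Find the dose afresh, because sheared genomic DNA can suppress cutting much more than an equal weight of plasmid. SpCas9 may show a similar fast rate constant yet cut only a small share, while SpG may show nothing. Try thymus DNA at 0, 0.01, 0.05, 0.2 and 0.4 mg/mL, sampling from seconds to two hours. Fit plateau height as well as rate, using the unscaled fraction cleaved, and compare enzymes where both give product. The evidence comes from salmon DNA, so this series also checks whether calf DNA behaves likewise.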